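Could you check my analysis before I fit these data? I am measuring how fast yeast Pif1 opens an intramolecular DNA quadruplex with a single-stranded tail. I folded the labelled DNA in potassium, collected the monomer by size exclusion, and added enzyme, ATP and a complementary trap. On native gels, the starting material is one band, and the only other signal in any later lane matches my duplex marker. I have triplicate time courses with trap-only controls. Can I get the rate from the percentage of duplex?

A trapped duplex looks the same whichever folded form it came from. That matters when a sample holds both intramolecular and intermolecular quadruplexes, because the enzyme may make product from the intermolecular form and leave the monomer intact. You start with isolated monomer, and nothing but duplex appears afterwards. Your product therefore has one source, and the percentage of duplex is the right measurement.

1. Subtract the local background from the monomer (M) and duplex (D) bands.
2. Compute F = D/(D + M) at each time, including zero.
3. Fit each replicate to F(t) = F(0) + A·(1 − exp(−kt)), and look at the residuals to confirm that one exponential describes the curve.
4. Plot the trap-only series on the same axes to show how much capture happens without Pif1.
5. Report the mean and spread of A and k across your three runs.

Describe k as an apparent unfolding rate, since any DNA that opens and refolds before the trap binds goes uncounted.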